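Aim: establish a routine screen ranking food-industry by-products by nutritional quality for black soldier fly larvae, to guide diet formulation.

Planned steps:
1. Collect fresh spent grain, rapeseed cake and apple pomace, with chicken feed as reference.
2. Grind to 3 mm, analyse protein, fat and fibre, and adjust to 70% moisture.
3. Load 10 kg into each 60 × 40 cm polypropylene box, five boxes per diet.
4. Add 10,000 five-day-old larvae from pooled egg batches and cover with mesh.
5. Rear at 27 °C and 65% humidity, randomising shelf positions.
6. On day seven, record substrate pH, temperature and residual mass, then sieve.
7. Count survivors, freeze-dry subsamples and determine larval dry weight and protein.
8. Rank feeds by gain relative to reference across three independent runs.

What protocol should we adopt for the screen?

Each larva lives inside the feed, where conditions can differ greatly from those in the room. Ten kilograms in this box makes a bed roughly four to six centimetres deep, deeper for bulky materials. That is reasonable for production, and about 0.3 g of dry feed per larva makes early starvation from insufficient quantity unlikely. Mesh allows gas exchange, while pooled eggs and randomised shelves deal with starting differences.

However, ten thousand feeding larvae and the accompanying microbes generate substantial heat. A readily digested diet could rise roughly 10 to 15 °C above the room, while acidic, protein-poor pomace might stay much cooler. Moderate warming accelerates growth, whereas temperatures around 40 °C can make larvae stop feeding and move away. Each diet therefore creates its own rearing temperature, which could exaggerate or reverse nutritional differences. By day seven the feed may be spent and cooling, so a final reading could miss the episode entirely. The chicken feed reference cannot correct this because it has its own temperature history.

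Equal moisture also does not guarantee equal texture, since these materials hold water differently. Waterlogging is mainly a danger in deep, poorly aerated beds, so a shallower layer would ease it. Fast-growing larvae might approach the nonfeeding prepupal stage before harvest, but at twelve days old, substantial weight loss is less likely if overheating is prevented. Acidity is a property of the feed and need not be neutralised.

Diet-dependent heating is a likely risk to the nutritional ranking, although its size is uncertain. Adopt the protocol with two changes. First, scale down to roughly 200 larvae on 200 g of feed, about two centimetres deep in small, spaced containers, replacing evaporated water as needed. This preserves the ration while letting heat escape. Second, log substrate temperature continuously, accepting rankings only when diets stay within roughly 2 °C of one another. The resulting ranking should guide formulation, without being read as a prediction of bulk yield.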